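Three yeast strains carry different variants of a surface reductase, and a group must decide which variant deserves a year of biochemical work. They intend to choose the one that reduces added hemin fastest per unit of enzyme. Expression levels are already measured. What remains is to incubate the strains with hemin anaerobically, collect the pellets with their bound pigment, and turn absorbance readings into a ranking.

Strip each pellet with 10% pyridine in 0.2 M NaOH for 1–2 minutes, centrifuge at once, and adjust only the cell-free liquid to 20% pyridine. Keep everything anaerobic and omit ferricyanide.

The reason follows from what the spectrometer sees. Let T be the heme recovered, R the part reduced by intact cells, and X the part reduced during extraction. Baseline-corrected absorbance at 557 nm reflects R + X, and after dithionite it reflects T. The ratio of the readings is thus (R + X)/T, whereas the ranking needs R/T.

When the conventional 40% pyridine contacts cells, X grows with time, probably because membranes fail and reductants escape. Nothing guarantees that X is equal across strains or tubes, and dividing by expression does not eliminate it. A mediocre variant could come first. Since X has no known general value, limit it by using the weaker wash, in which readings stay fairly constant despite the NaOH.

Then fit the ratio against incubation time over several hours, divide each slope by enzyme level, and rank. Rescan extracts to check for drift, remembering that agreement cannot exclude a rapid burst during the wash.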